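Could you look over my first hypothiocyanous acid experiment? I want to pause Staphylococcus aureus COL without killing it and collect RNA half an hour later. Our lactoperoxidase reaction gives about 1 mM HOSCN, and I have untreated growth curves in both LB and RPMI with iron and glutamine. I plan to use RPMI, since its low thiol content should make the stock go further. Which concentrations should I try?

Use LB for this. Despite the thiol argument, COL is easier to stall there. Expect a pause of about an hour near 135 µM and two hours near 250 µM, followed by normal growth. In supplemented RPMI, 250 µM does little, and your stock would already make up a quarter of the culture volume. The reason is unknown and the evidence covers only COL, but you can check by giving both media the top dose from one batch.

1. Prepare fresh HOSCN, remove the enzyme by filtration, and assay it with 2-nitro-5-thiobenzoate. For a 1 cm path, multiply ΔA412 by the dilution factor and divide by 28,300 to get molarity.
2. Divide three independent LB cultures at an OD540 of 0.5. Hold that density fixed, because cells detoxify HOSCN.
3. Give 0, 95, 135, 175 or 250 µM, equalizing volumes with buffer, and track growth for four hours.
4. Select a dose whose pause clearly exceeds 30 minutes, probably 175 µM.
5. Before sequencing, confirm that viable counts have not dropped by harvest and that the reductase gene merA is strongly induced.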